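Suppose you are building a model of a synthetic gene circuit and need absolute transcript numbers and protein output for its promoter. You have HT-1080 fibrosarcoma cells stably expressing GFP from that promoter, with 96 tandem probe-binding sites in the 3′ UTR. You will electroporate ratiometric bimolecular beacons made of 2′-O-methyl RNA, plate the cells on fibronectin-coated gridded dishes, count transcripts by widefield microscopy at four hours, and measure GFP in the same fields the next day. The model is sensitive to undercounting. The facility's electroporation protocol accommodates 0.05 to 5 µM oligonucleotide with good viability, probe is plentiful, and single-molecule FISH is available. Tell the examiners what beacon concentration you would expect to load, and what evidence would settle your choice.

I would start with how much target there is to fill. A cell with several hundred to a thousand transcripts carries roughly fifty to a hundred thousand binding sites. In a volume of two picoliters, that is about 40 to 80 nM. Electroporation will probably deliver only a fraction of the outside concentration, so loading at 0.05 µM risks dim spots and missed transcripts, especially in the highest expressers.

Since undercounting matters and probe is plentiful, 5 µM is tempting. However, a transcript needs only enough bound beacons to stand above background, and it does not need all 96 sites filled. Beyond that point, extra probe adds imperfectly quenched fluorescence, which widefield microscopy collects from the whole cell depth. More probe could therefore lower the count.

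Degradation worries me less, because 2′-O-methyl RNA resists nucleases and does not recruit RNase H. Four hours should allow both hybridization and attachment to fibronectin. Uneven delivery can be recognized from the reference dye, and spot overlap depends mainly on expression, so neither argues for the maximum dose.

The remaining issue is that these same cells must report protein output the next day. Binding in the 3′ UTR should not obstruct ribosomes directly, but a long stretch of stable duplexes could alter transcript turnover or translation. Good viability would not exclude that, and the long lifetime of GFP could partly conceal it. This is a risk that favors using only as much probe as counting requires.

I would expect to load about 0.8 µM, and two checks would settle it. First, I would compare beacon spots at four hours with single-molecule FISH against the GFP coding region in the same cells, requiring about ninety percent detection, even among high expressers. Second, I would require next-day GFP and FISH counts to match those of cells electroporated without probe. I am fairly confident that the right dose lies well below the facility's ceiling, although my particular figure could be off by twofold or threefold.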